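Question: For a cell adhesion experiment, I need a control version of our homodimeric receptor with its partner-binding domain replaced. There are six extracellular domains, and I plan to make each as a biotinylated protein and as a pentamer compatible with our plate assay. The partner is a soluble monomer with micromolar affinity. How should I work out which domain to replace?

Best answer: You will be asking fragments to report on a molecule that normally works as a pair. Whenever a part loses its usual neighbours, silence becomes ambiguous: the site may be absent, or the format may be unable to reveal it.

Five copies of a domain on a tag don't necessarily recreate its dimer. Going by plates, you might find no binder and replace a much larger stretch than necessary, spoiling your control.

In fact, the right domain can score negative as bait and as prey while keeping essentially full affinity in surface plasmon resonance (SPR). How common that is remains unknown, as does the reason, though fragments may pair up again on the chip.

So put all six through SPR before designing any swaps. Load a streptavidin chip with about 150 response units of tag alone, and equimolar amounts of each domain and the full ectodomain. Gel-filter the partner just before use, and cover a tenth to ten times the intact KD. If a domain binds specifically and saturably with similar affinity, confirm it with an independent preparation and replace that one.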